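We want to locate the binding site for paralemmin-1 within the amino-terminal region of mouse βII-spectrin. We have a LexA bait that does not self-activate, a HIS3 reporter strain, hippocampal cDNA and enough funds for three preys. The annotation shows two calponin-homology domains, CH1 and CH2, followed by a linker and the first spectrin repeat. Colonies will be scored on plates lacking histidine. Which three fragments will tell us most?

Reporter growth requires a binding site that is both present and available. A negative prey may therefore contain the entire site together with something that suppresses it.

Now suppose the suppressor shares a domain with part of the site. Cutting between domains either keeps both or discards both, so no such fragment binds well. Only a cut within the domain separates them. In β-spectrin, the first CH2 helix behaves as a suppressor, which explains why deleting CH1 alone is insufficient.

The first prey should thus be 185–411, omitting CH1 and that helix while keeping the remaining CH2, linker and repeat. Attributing any gain to the helix requires a second prey that restores it, 169–411. The third, 231–349, narrows the site while spanning the junction.

Since even weak HIS3 activation permits growth, distinguish the preys with 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. This ranks them without measuring affinity. Since abundance and stickiness also affect growth, check expression, bait point mutants and similarly shortened paralogues. Physical masking remains an inference, and relevance in neurons needs its own test.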